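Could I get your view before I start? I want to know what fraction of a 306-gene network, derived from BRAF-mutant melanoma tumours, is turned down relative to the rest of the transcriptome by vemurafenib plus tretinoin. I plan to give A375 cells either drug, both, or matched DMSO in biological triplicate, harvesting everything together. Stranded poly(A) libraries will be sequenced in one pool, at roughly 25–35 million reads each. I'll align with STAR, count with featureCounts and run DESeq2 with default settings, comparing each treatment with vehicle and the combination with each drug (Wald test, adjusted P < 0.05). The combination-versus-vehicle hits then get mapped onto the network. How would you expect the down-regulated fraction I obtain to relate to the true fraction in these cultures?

The first thing I would consider is whether treated cultures could make the network look suppressed simply by giving fewer reads or less RNA, since vemurafenib strongly slows A375 growth. DESeq2's median-of-ratios normalisation removes differences in depth, along with any shift shared by all genes. That would hide an absolute fall in RNA per cell, but you are asking about change relative to the transcriptome, which is what it measures. Distortion would require a large, one-sided change across much of the transcriptome, and even a strong loss of cell-cycle transcripts should move the median only modestly.

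The materials have some side effects, but none looks decisive. DMSO can alter expression, but it is matched. Tretinoin is light-sensitive and binds serum protein and plastic, but any lost dose would change the cultures' real response without making you mismeasure it. Poly(A) selection largely misses non-polyadenylated transcripts, such as replication-dependent histone mRNAs, which matters only if they form an appreciable share of your list.

Detection is the more realistic limit. Triplicates of a cell line at 25–35 million reads should reveal most decreases of roughly 1.5-fold or more in reasonably expressed genes, while missing some smaller changes and scarce transcripts. Those misses will probably outnumber the false positives. A tumour-derived network may also contain stromal or immune genes that are silent in A375, but these really cannot be turned down in your cultures.

I would expect your fraction to be a sound, somewhat conservative estimate of the true relative fraction, close for substantial changes and lower if every slight decrease counts. Go ahead as planned, counting significant genes with negative fold changes, and report them out of both all 306 and the number expressed, alongside the corresponding fraction for similarly expressed genes outside the network.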